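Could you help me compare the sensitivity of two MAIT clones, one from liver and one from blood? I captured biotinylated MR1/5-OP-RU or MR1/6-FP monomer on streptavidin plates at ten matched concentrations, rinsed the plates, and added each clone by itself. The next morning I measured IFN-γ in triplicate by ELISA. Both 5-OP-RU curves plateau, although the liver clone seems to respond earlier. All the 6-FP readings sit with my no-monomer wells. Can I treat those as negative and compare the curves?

Immobilized MR1 offered to T cells alone measures direct recognition. A control that is silent in this format can become stimulatory when it is supplied in solution, at high doses, to dendritic cells, although the evidence for that is limited to tetramer and one clone. You rinsed away unbound protein and added no presenting cells, so that concern does not apply. Your 6-FP wells are valid negatives, and the usual comparison is right.

1. Convert absorbances to IFN-γ concentrations using each plate's standard curve. Make sure the highest samples fall within its range, so that the plateau reflects the cells' response.
2. Plot the replicates against log coating concentration. Show each clone's 6-FP series alongside, and take its no-monomer wells as background.
3. Fit each 5-OP-RU series to response = bottom + (top − bottom)/(1 + (EC50/dose)^h), where h is the slope. Give each clone its own top and bottom, because secretion capacity can differ independently of sensitivity.
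4. Inspect the residuals. If scatter grows with signal, apply the same weighting scheme to all fits.
5. Fit the two series once with a shared EC50 and once with separate values. Calculate F = [(SSshared − SSseparate)/(dfshared − dfseparate)]/(SSseparate/dfseparate), where SS is the residual sum of squares and df is the residual degrees of freedom. Obtain the P value from the F distribution with 1 and dfseparate degrees of freedom.
6. Report both EC50 values, their confidence intervals and their ratio. Repeat on independent days, since triplicate wells capture only technical variation.

If the liver clone consistently has the lower EC50, you can call it more sensitive to immobilized MR1/5-OP-RU. Label the doses as coating concentrations, since you have not measured how much protein the wells retained.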